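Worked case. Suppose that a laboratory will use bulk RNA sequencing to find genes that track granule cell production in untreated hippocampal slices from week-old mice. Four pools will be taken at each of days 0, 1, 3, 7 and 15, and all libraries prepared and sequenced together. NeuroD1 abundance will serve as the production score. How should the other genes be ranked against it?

Sequencing batch effects, the familiar hazard, are dealt with by processing the libraries together. The weak point is the yardstick, a single gene assumed to mean in cultured tissue what it means in the body. If that relationship lapses, every comparison with it inherits the mistake.

Here, ranking by resemblance to NeuroD1 could reward noise and discard the declining genes that are wanted. Measured by qPCR, NeuroD1 in these cultures can remain near its starting level for two weeks, during which granule cell production falls about 90%. Sequencing samples the same RNA, so it should be suspected of the same behaviour until checked.

The laboratory should first plot NeuroD1, DCX and Hes5. Limited qPCR evidence puts the latter two at about half by day 3 and 20–30% later, following the decline while understating it. It should also pulse sister slices with BrdU for 48 hours from day 0 or 7, and count BrdU/Prox1 cells 14 days afterwards. Any score that stays flat as counts fall is rejected. If DCX and Hes5 pass, genes can be ranked against their time courses, as candidates for further testing.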